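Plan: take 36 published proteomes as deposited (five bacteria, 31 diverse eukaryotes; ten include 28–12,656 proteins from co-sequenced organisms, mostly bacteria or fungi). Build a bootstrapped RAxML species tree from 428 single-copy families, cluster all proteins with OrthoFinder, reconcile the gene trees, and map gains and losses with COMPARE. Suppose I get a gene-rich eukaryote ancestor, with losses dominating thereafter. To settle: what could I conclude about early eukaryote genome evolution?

Let's follow one protein from a bacterium sequenced along with a plant. It is deposited under the plant's name, and nothing in our plan removes it. OrthoFinder might leave it unassigned, which does little harm, but if it has homologues in our set, it joins their family. Now suppose that family also contains a contaminant from an animal assembly. We have an apparent plant and animal gene that neither organism owns. A fungal contaminant can do the same alone, by joining a real fungal family.

Our species tree may well survive, because selecting single-copy families leaves many contaminated ones behind. Its bootstrap support says nothing about the next step, though, where we use all the proteins. Reconciliation explains a misplaced sequence through ancient duplication and subsequent loss, and COMPARE's single-origin mapping places the gain at the common ancestor of the apparent carriers. Every intervening lineage without the gene is then charged a loss. One stray protein can thus give us an extra ancestral gene and several false losses.

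Is there enough of this to matter? Twenty-eight proteins would barely register, but 12,656 is a whole proteome, and we have ten affected assemblies. If even a tenth of that largest set created deep origins, we would add roughly a thousand genes to an ancestor of perhaps ten thousand, plus several thousand losses. These errors accumulate in exactly the direction of our result. Real horizontal transfers, including those from plastids, push the same way.

So we cannot yet conclude that a gene-rich ancestor was followed mainly by loss. The ancestor may truly have been complex, but our count is very likely inflated, and the losses more so. We should screen the assemblies using contig-level taxonomy, sparing foreign-looking genes embedded in host contigs, then repeat the clustering, reconciliation and mapping. We should expect a smaller ancestor and markedly fewer losses, and interpret only the pattern that remains.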